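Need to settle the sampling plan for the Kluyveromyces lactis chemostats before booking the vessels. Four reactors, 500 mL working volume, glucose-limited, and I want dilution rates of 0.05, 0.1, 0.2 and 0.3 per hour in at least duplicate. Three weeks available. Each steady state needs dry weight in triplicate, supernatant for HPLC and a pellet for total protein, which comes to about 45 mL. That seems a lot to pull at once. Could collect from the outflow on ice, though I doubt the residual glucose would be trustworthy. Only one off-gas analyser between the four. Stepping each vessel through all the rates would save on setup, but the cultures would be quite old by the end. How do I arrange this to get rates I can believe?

I'd do two runs from fresh inocula, with two rates per vessel. In the first, two vessels go from 0.05 to 0.2 per hour and two from 0.1 to 0.3. Reversing the order in the second exposes history effects and gives me four replicates per rate, with cultures only about 20 generations old.

Five volume changes take 100, 50, 25 and 17 hours in ascending rate order. Including batch growth and checks, that's about eight days per run, leaving five for turnaround and repeats. I'll ramp up to 0.3 gradually and fall back to 0.25 if washout starts.

The analyser can rotate between vessels, with each reading allowed to settle and inlet air checked daily. I'll accept steady state when CO2 output and optical density hold within about 3% over another volume change.

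Pulling 45 mL removes 9% of the culture, which is fine as the last act at each rate. I'll record off-gas first, draw 2 to 3 mL directly and filter it within seconds for glucose and HPLC, then take the rest. Chilled outflow is a fallback for dry weight and protein if it matches a direct sample, but cells would keep consuming its glucose.

For the rates, I'll weigh the feed, measure the actual working volume and assay each reservoir's glucose, then look for carbon recovery of 95 to 105%.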